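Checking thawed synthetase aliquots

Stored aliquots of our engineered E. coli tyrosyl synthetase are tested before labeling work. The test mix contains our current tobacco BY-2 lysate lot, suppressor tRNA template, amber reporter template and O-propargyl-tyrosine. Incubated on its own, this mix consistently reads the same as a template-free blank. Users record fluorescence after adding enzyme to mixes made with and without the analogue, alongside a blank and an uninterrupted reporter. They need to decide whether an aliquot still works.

1. Use the usual comparison with and without analogue. It fails when lysate supports analogue-dependent suppression by itself, as BY-2 can with 4-azido-phenylalanine, probably through native synthetases. Our mix already contains everything except the enzyme and stays at background, so that route contributes no detectable signal here.

2. Subtract the blank from all readings, because the extract has some fluorescence of its own.

3. Compare replicate enzyme-containing wells with and without O-propargyl-tyrosine. The wells lacking it show any readthrough with natural amino acids. Accept a repeatable increase with the analogue as evidence that the aliquot is active.

4. Divide the complete reaction's signal by that of the uninterrupted reporter, and log this as total suppression. The ratio allows for daily differences in expression, and no host correction is needed.

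5. Keep using this routine while the recipe and lysate lot remain the same. After changing the lot, tRNA, analogue or their concentrations, incubate the new mix without enzyme again, because a background reading applies only to the conditions in which it was obtained.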